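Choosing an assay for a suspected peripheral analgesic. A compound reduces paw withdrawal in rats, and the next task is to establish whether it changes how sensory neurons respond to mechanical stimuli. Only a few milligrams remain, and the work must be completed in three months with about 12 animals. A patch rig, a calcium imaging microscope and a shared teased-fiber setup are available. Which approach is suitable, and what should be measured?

Use the teased-fiber setup with an ex vivo skin-nerve preparation. It tests mechanical responses at intact endings, and a small ring sealed over the receptive field needs very little compound. At a molecular weight of 400, a milliliter of 10 µM solution uses just 4 µg.

Book the rig now, and allow two rats for piloting concentration and ten for the study, aiming for two to four Aδ or C nociceptors each. Record two baselines, apply compound or vehicle blind for 10 to 20 minutes, retest, and wash for about 30 minutes. Start near ten times the cellular IC50, if known, with DMSO at or below 0.1%. Check the ring for leaks and keep its contents warm and oxygenated.

Make spikes per force step the primary measure, using about five 10 second steps from threshold into the noxious range, at least a minute apart. Measure threshold as the force at the first evoked spike on a continuous, feedback-controlled ramp, since neighboring von Frey hairs differ about twofold and can miss a real shift. Compare each fiber's change against vehicle, accounting for animal. A negative result leaves central action or an active metabolite open, and if the behavioral effect required inflammation, use inflamed skin.

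If rig time or training falls through, patch cultured DRG neurons while poking them, which tests transduction currents but only at the soma. Calcium imaging samples more cells but resolves firing changes poorly.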